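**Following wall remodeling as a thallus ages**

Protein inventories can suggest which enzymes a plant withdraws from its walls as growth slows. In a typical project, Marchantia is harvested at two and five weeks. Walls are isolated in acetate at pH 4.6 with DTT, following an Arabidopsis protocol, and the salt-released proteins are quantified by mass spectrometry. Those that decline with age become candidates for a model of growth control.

A quick comparison could mistake extraction damage for developmental decline. Older thalli brown severely despite DTT, even with unremarkable phenolic totals, and oxidized phenolics can mask proteins. Gel filtration leaves the color in place, so prevent it. At both ages, put 10 mM TCEP, a reductant active in acid, into the buffer with 20 mM DTT and PVPP. Correct the pH to 4.6 before disrupting any tissue. Improved detection remains unquantified, so confirm light brown extracts and consistent gel bands before modeling. Even then, expect older tissue to yield about a quarter as much protein per gram.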